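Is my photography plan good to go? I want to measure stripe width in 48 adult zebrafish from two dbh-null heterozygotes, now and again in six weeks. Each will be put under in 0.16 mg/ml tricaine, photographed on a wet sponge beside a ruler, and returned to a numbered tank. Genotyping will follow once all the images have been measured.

Best answer: People will ask about scoring bias, but measuring before genotyping keeps you blind.

Look instead at the step that merely holds the subjects still. A repeated measurement assumes that all groups come through that step equally well. If one doesn't, the first session decides who is available for the second, and the trouble is easily overlooked when that group is small and unlabeled.

Your restraint is tricaine, and roughly twelve of your fish are unidentified homozygotes. Losing them would leave few paired images, and might suggest that the mutation shortens adult life.

Adult dbh homozygotes often die after 0.16 mg/ml tricaine and survive 0.08 mg/ml. This is one lab's experience, with no known mechanism, and I wouldn't count on being safe just because you aren't cutting anything.

Use buffered 0.08 mg/ml for every fish in both sessions and at the final clip. That is 4 ml of 4 mg/ml stock plus 196 ml of system water. Focus the camera beforehand, accept slower induction, and don't top up the bath with stock. Return each fish promptly to fresh water, flush its gills if breathing falters, and genotype any that die.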